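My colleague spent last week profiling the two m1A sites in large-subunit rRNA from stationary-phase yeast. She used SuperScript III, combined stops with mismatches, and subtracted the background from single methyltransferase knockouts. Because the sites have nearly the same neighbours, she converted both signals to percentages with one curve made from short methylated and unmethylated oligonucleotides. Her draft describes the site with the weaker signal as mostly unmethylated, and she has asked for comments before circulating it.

The knockouts support the presence of m1A, but the claim about its amount should come out. Reverse transcriptase can pass m1A and insert the correct base, leaving no trace. This can happen much more at one site than another despite similar neighbours, so her weaker site could be just as methylated as the stronger, or more so. The curve does not settle it. Short, loosely structured templates tend to arrest the enzyme efficiently, and their slope may not apply to rRNA.

She should return to the background-corrected signal, s = a + (1 − a)m, where a is the arrest rate and m the mismatch fraction. Assuming equal recovery of stopped and extended cDNAs, she can report each site as between s and 100%, unranked.

For a comparison, she should purify that rRNA from the sequenced preparations and run nucleoside LC-MS with an isotope-labelled standard. In each single knockout, m1A/A times the adenosines per molecule gives the remaining site's occupancy. The two should sum to the wild-type value, allowing roughly 10% error. Dividing s by occupancy then shows how detectable each site is.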